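A blank gel shift is easily misread as proof that a protein cannot bind DNA. Yet an RNA-binding protein made in bacteria can look pure while still carrying bacterial RNA, which probably covers its binding surface. Digesting that RNA can reveal the missing activity.

Likewise, enzymes that detect a sugar polymer from diatoms can give no signal in concentrated, desalted culture medium that contains it. Other polymers, retained alongside it, possibly inhibit them. In both cases, something that survives purification with the target may be hiding it.

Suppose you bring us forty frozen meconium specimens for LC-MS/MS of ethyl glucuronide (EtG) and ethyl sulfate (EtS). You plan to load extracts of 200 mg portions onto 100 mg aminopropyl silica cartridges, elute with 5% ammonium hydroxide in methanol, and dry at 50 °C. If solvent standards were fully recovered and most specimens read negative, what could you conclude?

Your cleanup would have been judged only on material with nothing to remove. Whatever leaves a real sample with the target can weaken detection while standards escape. Here, meconium components correspond to the RNA and the stray polymers, although they probably disturb ionisation instead of binding. Methanolic ammonia releases substantial interferences, so weak positives could be missed. Those negatives would be inconclusive.

We recommend changing the solvent. Ammonia in acetonitrile releases EtS while EtG and the interferences stay bound. After a methanol wash and vacuum drying, collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Only then wash away interferences with 1 mL of 1% formic acid in methanol, followed by 1 mL methanol. Dry for three minutes and collect EtG in 1 mL of 3% formic acid in methanol. Evaporate the two fractions separately, and calibrate in blank meconium.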